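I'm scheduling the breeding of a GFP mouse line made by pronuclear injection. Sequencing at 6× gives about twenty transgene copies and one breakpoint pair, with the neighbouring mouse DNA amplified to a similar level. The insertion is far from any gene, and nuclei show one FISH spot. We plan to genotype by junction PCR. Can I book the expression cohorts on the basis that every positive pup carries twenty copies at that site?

Most people would ask whether the insertion breaks a gene, but yours lies well clear of any.

My concern is that your count covers the whole genome while your address comes from one pair of junctions. Repeats that include neighbouring DNA multiply their junctions and are easy to find. Repeats joined only to each other have two outer junctions at any length, and can slip through light sequencing.

This is probably how virus-only HPV arrays go unnoticed beside mapped virus-host arrays. In your mice it is only a suspicion, but a transgene-only array would make twenty an overestimate for the site. If unlinked, it would also segregate, giving PCR-positive littermates different doses.

One breakpoint pair, one spot and matching amplification don't establish one array, so divide up the copies before booking. Run a Southern blot with a transgene probe and an enzyme that cuts the construct once. Head-to-tail copies should give a construct-length band, and alternating copies the predicted junction bands. Multiply the junction bands' share of the signal by twenty to estimate the mapped array. Then score about a hundred transgene-positive fibers by two-color fiber-FISH, including those lacking flanking signal. If a second arrangement appears, measure each pup's copy number before assigning cohorts.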